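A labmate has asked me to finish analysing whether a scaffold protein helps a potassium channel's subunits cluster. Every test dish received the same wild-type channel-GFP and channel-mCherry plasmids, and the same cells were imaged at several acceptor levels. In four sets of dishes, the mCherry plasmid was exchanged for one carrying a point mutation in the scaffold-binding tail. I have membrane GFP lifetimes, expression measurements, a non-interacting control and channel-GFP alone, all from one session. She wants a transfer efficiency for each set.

These lifetimes arise when excited GFP passes energy to nearby mCherry and so decays faster than it would alone. I would need separate baselines if the GFP-tagged protein varied, because even a remote mutation can shift its unquenched lifetime. Here the mutations are all on the mCherry construct, and every dish has the identical donor. The shared reference is therefore right.

I will calculate E = 1 − τDA/τD with amplitude-weighted lifetimes, taking τDA from each set and τD from channel-GFP alone, then compare at matched expression against the non-interacting control.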